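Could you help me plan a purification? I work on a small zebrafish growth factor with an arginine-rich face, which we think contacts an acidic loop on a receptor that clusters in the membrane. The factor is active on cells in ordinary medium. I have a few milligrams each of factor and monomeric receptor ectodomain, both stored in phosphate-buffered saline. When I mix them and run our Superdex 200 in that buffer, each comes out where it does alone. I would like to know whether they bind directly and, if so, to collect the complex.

Separate peaks arise either when proteins never bind or when they let go during the run and the column pulls them apart. Yours may be letting go, since saline screens charged contacts and your ectodomain lacks any help from clustering.

The decisive change is to remove almost all the salt. A trial at 50 mM NaCl could give another misleading negative, because such a complex can hold near 5 mM yet mostly fall apart by 10 mM.

1. Dialyze both stocks into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use that for mixing and running. Add nothing from the old tubes, as just 3% saline by volume nearly doubles the NaCl.

2. Leave out phosphate. Ionic strength is I = ½Σcz², summed over each ion's concentration c and charge z. Your HEPES adds about 7 mM, whereas 20 mM phosphate would add over 40 mM.

3. Combine two moles of factor per mole of ectodomain, wait five minutes on ice, and look for precipitate before loading. If either protein aggregates without salt, this route is unsuitable.

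4. Run the mixture and each protein separately, then look on SDS-PAGE for factor traveling with the ectodomain. Free factor may stay on the resin. Accept that loss, but never count a vanished peak as binding. Wash it off with high salt and fully re-equilibrate between runs.

5. Repeat at 10, 20, 50 and 150 mM NaCl. The evidence behind my starting value is thin, and this series will reveal your own pair's tolerance.

6. Check away from the resin, because low salt promotes nonspecific sticking. Start native mass spectrometry near 5 mM ammonium acetate, as 20 mM may be too much, and read the stoichiometry from the masses. Use microscale thermophoresis in running buffer with 0.05% Tween 20 to ask whether neutralizing the loop weakens binding.

Success would show direct binding in this buffer. Whether clustering sustains it on cells would still need testing.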